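Returning a retina to darkness is meant to reveal whether a long recording has drifted. However, intervening light probably loosens the circuit's suppression of weak signals, so later flash responses can read high and conceal a decline.

Heat shock in nematodes is similarly sensitive to what precedes it. Worms reared at 20°C form large stress granules in the gonad core, while those reared at 24°C seldom do, possibly because they have acclimated. Both preparations respond according to where they have been.

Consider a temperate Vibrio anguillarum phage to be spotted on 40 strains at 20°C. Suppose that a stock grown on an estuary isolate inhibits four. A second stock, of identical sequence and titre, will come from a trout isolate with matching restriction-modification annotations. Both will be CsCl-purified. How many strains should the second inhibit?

Everything is matched except origin, and origin can leave a lasting state. Here the producing bacterium takes the place of prior light or rearing temperature, although the mechanism differs and is probably DNA methylation. Answering "four" risks a large underestimate.

Analogy cannot supply the size, but in these phages a change of propagation host can shift spot-test range severalfold, despite all the matching described. The forecast should allow for four or fewer, and for as many as about 28. Narrow it only with data from other phages grown on those two hosts. Then spot both stocks together at equal titre in triplicate, recording clear, turbid and absent zones separately for each.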